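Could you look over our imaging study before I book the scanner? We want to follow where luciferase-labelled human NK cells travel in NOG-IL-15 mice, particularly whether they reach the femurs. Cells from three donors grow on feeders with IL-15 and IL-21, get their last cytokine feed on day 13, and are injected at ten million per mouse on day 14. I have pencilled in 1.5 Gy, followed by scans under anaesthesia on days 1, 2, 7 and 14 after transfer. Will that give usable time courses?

The day-13 feed is what catches my eye. Your cells will enter the mice fully activated, which can trigger sharp weight loss just when you plan the first two anaesthetics. Severity depends on the donor, so you could lose one donor's entire time course.

Replace that feed with a wash on day 12, then leave all three cultures in medium containing no cytokines, not even IL-15. Engraftment should be preserved. Grow extra, recount live cells at harvest, and confirm that CD69 is lower than in an unrested sample.

Also reduce irradiation to 0.9 Gy on culture day 10, because NOG-IL-15 mice recover poorly from 1.5 Gy.

Experience elsewhere is mixed, so try each donor in a few animals alongside irradiation-only controls, weighing before irradiation, at injection and daily. If the cells still drive weight down, move towards four days of rest while viability allows.

Finally, the effect of resting on marrow homing is unsettled. Since femurs are your target, include a closely monitored unrested arm before interpreting that signal.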